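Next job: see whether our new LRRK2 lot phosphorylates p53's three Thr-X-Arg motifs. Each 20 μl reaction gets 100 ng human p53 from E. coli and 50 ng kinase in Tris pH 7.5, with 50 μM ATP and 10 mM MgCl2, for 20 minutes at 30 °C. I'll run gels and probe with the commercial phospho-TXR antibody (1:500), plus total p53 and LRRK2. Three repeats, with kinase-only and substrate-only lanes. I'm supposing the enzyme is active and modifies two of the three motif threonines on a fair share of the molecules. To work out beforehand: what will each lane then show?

Following the phosphate from the start, you have 1 nmol of ATP against roughly 2 pmol of p53, so supply is ample. Some phosphate will go onto LRRK2 itself, which autophosphorylates on threonines, including ones in TXR contexts. That uses negligible ATP, and the product runs above 200 kDa, far from p53. A kinase fragment near 53 kDa could confuse things, but it would have to rival the p53 signal, and your kinase-only lane would expose it.

The phosphate that reaches p53 should stay there. Purified components should carry little phosphatase, and phosphothreonine survives sample buffer, electrophoresis and transfer. If even a fifth of the p53 is modified, that is about 20 ng in a fully loaded reaction, normally plenty for a blot despite transfer losses.

At detection, the antibody could bind unmodified p53 or phosphates outside its motif. Bacterial p53 should be essentially unphosphorylated, so the substrate-only lane measures the first possibility directly, and that background would have to approach the reaction signal to matter. With a phospho-specific antibody, I would expect it to be faint at most. Off-motif recognition would not show in that lane, but LRRK2 favours threonines in this kind of context, and under your supposition real motif phosphates are abundant. Any cross-reaction would only add a little to a true band.

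You should therefore see a clear phospho-TXR band at about 53 kDa in the complete reaction, probably with a high autophosphorylated LRRK2 band. The kinase-only lane should show just that high band, and the substrate-only lane should be blank or nearly so. Total p53 should match between the two lanes containing it, as should total LRRK2. The two modified sites will give a single band, so identifying them would take alanine mutants or mass spectrometry, but your plan will answer whether this lot phosphorylates the motifs.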